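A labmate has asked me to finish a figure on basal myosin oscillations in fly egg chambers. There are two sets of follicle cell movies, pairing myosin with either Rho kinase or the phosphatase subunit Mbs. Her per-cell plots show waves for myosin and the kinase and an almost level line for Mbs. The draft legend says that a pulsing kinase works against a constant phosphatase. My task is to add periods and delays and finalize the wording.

Before I keep the word "constant," I need to ask what that level line excludes. It argues against much net arrival of Mbs at the basal surface, but says nothing about movement across it. Rho kinase shows up in cell averages because its basal amount changes. Phosphatase mostly relocates toward accumulating myosin, and averaging adds the depleted area back to the enriched one. The figure therefore needs Mbs measured at the myosin patch, plotted beside her original trace.

To get that, I will first stabilize every cell on its centroid. With Mbs hidden, I will average the myosin frames and draw a little square on the brightest medial spot, away from junctions and within the area above half maximum. I will lock its position in the cell, because selecting bright pixels frame by frame can itself generate correlation. Only a traveling pulse would justify a moving region.

A generous interior mask will not do, since one covering about two thirds of the cell can lose nearly nine tenths of the amplitude. The ideal size is unsettled. I will vary it in a handful of cells and standardize on the smallest that gives a stable lag.

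For square and outline alike, I will take both channel means, remove bleaching, and normalize to the temporal mean. Period comes from the first autocorrelation peak past zero. Lag is the τ maximizing corr[myosin(t), Mbs(t + τ)], positive when Mbs is later, and phase is 360° × lag/period. The kinase movies get identical treatment.

If Mbs is relocating, its surroundings should fade as the square brightens, and widening the square should flatten the trace. An inert fluorescent protein will test for contraction or focus artifacts, and Mbs antibody staining at different pulse stages will test the fusion.

If the square oscillates while the total stays level and the controls hold, the legend should say that phosphatase redistributes with each pulse.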